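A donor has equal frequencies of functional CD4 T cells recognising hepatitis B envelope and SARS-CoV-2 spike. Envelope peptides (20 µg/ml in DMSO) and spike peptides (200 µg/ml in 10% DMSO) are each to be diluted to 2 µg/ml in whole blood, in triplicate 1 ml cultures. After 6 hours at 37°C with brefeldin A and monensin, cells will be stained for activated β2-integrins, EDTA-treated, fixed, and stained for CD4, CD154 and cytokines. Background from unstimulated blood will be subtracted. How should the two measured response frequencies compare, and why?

Following each peptide into its tube shows that the cultures receive the same antigen concentration but very different amounts of solvent. Your spike stock is diluted 100-fold, so 10 µl goes into 1 ml and leaves 0.1% DMSO. Your envelope stock is diluted only tenfold, so 100 µl goes in and, taking the stock as neat DMSO as written, leaves 10%. That is about 1.4 M, and it stays with the cells for all six hours at 37°C.

To be counted, a specific T cell must recognise presented peptide, signal, activate its integrins and make CD154 and cytokines. DMSO at 0.1% barely affects these steps. Suppression commonly becomes appreciable around 1 to 2%, and 10% should largely abolish them, with cell damage and probably some haemolysis. Cells tolerate that concentration during freezing because they are kept cold and washed promptly. The integrin readout offers no escape, since it also needs live, signalling cells. The later EDTA and fixation steps are common to both arms and cannot restore a response that never occurred.

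The envelope-specific cells will therefore fall into the negative gate or be lost as damaged cells. Subtracting unstimulated blood cannot recover them. A solvent-free control is a negligible mismatch for spike, and even a matched 10% DMSO control would correct only the envelope background, leaving the suppression untouched.

You should expect a clear spike response and a much lower envelope response, probably near zero, despite the equal true frequencies. To compare them fairly, remake the envelope stock at 200 µg/ml in 10% DMSO, or at 2 mg/ml in neat DMSO, and use 0.1% final DMSO in every tube, including the background. Prediluting the existing stock will not help, because the ratio of solvent to peptide stays the same. Adding 10% DMSO to a spike culture would confirm the effect.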